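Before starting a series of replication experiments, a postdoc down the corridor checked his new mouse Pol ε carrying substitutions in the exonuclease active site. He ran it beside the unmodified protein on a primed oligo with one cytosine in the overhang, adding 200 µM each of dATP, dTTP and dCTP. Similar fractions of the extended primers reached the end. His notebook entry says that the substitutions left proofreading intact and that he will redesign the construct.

The only base he tested was cytosine. In that nucleotide mix, human Pol ε traverses C readily with or without a working exonuclease, generally placing A opposite it. Mouse enzyme may share this behaviour, so his result cannot justify a redesign. It may also differ, and even the existing reports are mixed, which makes a check across all four bases necessary.

He should add overhangs carrying just one A, G or T, each run without its complementary dNTP. The remaining nucleotides should stay at 200 µM, with proteins matched for four-dNTP activity and DNA in several-hundredfold surplus. From samples taken once a minute for four minutes at 37 °C, he should express full-length product as a percentage of full-length plus stalled product. Those percentages can be averaged if they stay flat while products build and primer remains plentiful.

Greater mutant bypass on A, G or T would support lost proofreading. Failure to trim a mismatched primer without dNTPs, when the unmodified protein succeeds, would confirm that his construct already does its job.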